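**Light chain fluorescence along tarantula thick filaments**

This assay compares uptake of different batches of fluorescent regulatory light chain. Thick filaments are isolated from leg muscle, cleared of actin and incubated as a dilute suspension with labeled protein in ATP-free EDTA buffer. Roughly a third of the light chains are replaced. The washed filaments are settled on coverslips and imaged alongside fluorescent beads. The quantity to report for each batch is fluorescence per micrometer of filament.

The filaments are free in suspension when they meet the label. In intact sarcomeres, partial exchange in rigor can favor regions outside overlap, probably because the packed lattice restricts access elsewhere. This preparation has neither lattice nor overlap, so treat the head-bearing arms as uniformly labeled.

1. Select single, well-separated filaments, because bundles inflate the signal per unit length.
2. Subtract local background and correct for uneven illumination, so that position in the field does not affect brightness.
3. Measure the blur width from the beads, and exclude that distance around the tips and central bare zone. These places look dim even with even labeling.
4. Divide the summed intensity of each remaining segment by its length. One density is enough, since both arms were bathed alike along their length.
5. Average across filaments and compare batches at identical settings, allowing for each batch's dye-to-protein ratio, which also affects brightness.
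6. Inspect an averaged profile to confirm that the arms are level. Accounts of regional bias are inconsistent even for fibers, so your own profile is the best check.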